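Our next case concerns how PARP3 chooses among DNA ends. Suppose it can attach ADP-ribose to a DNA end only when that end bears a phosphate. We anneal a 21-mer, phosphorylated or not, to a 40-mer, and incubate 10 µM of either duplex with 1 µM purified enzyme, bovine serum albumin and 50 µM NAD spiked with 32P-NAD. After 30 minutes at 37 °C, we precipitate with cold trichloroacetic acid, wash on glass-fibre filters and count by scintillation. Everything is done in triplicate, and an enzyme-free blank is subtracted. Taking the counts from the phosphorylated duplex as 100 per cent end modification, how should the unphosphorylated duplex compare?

I start with what the filter retains, which is any acid-insoluble material carrying 32P. Trichloroacetic acid precipitates protein as well as DNA, and PARP3 ADP-ribosylates itself, with albumin as another possible acceptor. The enzyme-free blank removes background from trapped NAD, but it cannot remove enzyme-dependent protein labelling.

Could that labelling be large enough to matter? There is ten times more duplex than enzyme, but each duplex offers one phosphorylated end, whereas each PARP3 has several acceptor residues. As a rough illustration, two labels per enzyme would give 2 µM product, equal to modifying a fifth of the DNA ends. Even with complete DNA modification and recovery, that would be a sixth of the counts.

I also ask what I would see if no DNA were modified at all. PARP3 is preferentially activated by 5′-phosphorylated breaks, so the phosphorylated duplex could still give more counts simply by stimulating automodification. I therefore cannot treat the unphosphorylated sample as a matched protein background and subtract it.

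I expect the unphosphorylated duplex to give counts clearly above blank, probably below the phosphorylated sample, even if its ends receive no ADP-ribose. The percentage cannot be predicted, and the reference counts do not represent 100 per cent end modification. I would run the products on a denaturing urea gel and image the 32P, with and without proteinase K, including a no-DNA reaction. If the supposition holds, a protease-resistant labelled band just above the 21-mer position should appear only with the phosphorylated duplex.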